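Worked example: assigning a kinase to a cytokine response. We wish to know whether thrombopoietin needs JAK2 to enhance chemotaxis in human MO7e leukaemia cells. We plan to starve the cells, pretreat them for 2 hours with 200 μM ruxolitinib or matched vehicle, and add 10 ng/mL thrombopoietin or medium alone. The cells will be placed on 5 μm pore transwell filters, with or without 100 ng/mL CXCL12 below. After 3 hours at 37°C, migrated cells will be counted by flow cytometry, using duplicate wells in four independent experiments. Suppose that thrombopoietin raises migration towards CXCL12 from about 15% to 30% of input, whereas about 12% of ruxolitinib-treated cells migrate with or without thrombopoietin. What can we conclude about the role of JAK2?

Consider what an MO7e cell experiences here. After starvation, it spends two hours in 200 μM ruxolitinib, which enters readily. JAK2 signalling in cells is usually half inhibited at roughly 0.1 to 0.3 μM, so this is about a thousand times that level. JAK2 falls silent within minutes, but so do JAK1 and TYK2, and very probably many unrelated kinases, plausibly including those controlling contraction and polarity. When thrombopoietin arrives, the cell has several possible reasons for failing to respond. At 1 μM, inhibition outside the JAK family would be a modest worry, but at 200 μM it should be expected.

The cell must then squeeze through a 5 μm pore during three more hours, so it could simply be too sick to move. Your numbers argue against wholesale poisoning, since 12% still migrate compared with 15% of controls, provided that this is well above migration without CXCL12. However, preserved basal movement does not establish selectivity. A cell could keep its basic CXCL12 response while losing a kinase needed only for the enhancement, or be too stressed to move any faster. The vehicle control would reveal neither.

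You can therefore conclude that 200 μM ruxolitinib abolishes the thrombopoietin enhancement, but not that the enhancement requires JAK2. It probably does, because the thrombopoietin receptor signals through JAK2, but that expectation comes from prior knowledge. Check whether 2 μM was intended, then titrate from about 0.03 to 2 μM, keeping the drug in both chambers and checking viability at five hours. Loss of the enhancement over the same range as loss of thrombopoietin-induced STAT5 phosphorylation would support JAK dependence. JAK2 knockdown, or rescue with a drug-resistant JAK2, would then assign it to JAK2 specifically.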